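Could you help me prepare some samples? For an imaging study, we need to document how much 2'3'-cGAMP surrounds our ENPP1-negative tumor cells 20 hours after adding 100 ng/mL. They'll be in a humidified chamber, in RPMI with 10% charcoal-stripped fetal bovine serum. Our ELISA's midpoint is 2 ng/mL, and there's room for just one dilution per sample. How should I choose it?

Evaporation is the usual anxiety during long imaging runs, but your humidified chamber should control that.

Choosing a dilution means forecasting a concentration, and your forecast depends on a refined ingredient. Borrowing the behavior of the crude version is risky, because individual activities can vanish while the bulk composition looks much the same.

Experience with ordinary serum, whose ENPP1 destroys cGAMP, would tell you to expect traces and hardly dilute. You could end up tenfold or more too concentrated, with an unreadable plate.

Stripped serum can lack that hydrolyzing activity, for reasons still unknown, and your cells have no ENPP1 to replace it. Plan on roughly the full 100 ng/mL remaining. Dividing by your midpoint gives 1:50, so put 10 µL of sample into 490 µL of assay buffer, for both time zero and the endpoint. Since this rests on one commercial product, reserve a few wells for dosed medium incubated without cells, which should show nearly complete recovery.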